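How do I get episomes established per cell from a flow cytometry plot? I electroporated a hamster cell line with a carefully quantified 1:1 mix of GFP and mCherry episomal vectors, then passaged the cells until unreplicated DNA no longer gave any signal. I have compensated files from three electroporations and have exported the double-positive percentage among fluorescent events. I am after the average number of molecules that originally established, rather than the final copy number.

Export all three fluorescent quadrants for each electroporation: GFP-only (G), mCherry-only (R) and double (B). Assuming independent Poisson establishment, your mean is λ = ln(1 + B/R) + ln(1 + B/G), and the first term divided by λ is GFP's share of founders.

You must estimate that share because equal input, even from a single parent plasmid, does not guarantee equal establishment. Doubles can be scarce because founders are few or because one colour dominates, and their percentage cannot tell you which. With strong skew, assuming 50:50 can halve your answer.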